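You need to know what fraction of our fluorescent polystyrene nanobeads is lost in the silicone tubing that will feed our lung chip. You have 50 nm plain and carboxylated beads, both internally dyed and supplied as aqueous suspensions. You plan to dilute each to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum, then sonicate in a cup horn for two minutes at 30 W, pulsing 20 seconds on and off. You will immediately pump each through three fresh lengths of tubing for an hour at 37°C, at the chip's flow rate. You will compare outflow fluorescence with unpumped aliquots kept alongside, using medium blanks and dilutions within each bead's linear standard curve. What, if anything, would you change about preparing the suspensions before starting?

The beads arrive already dispersed in water, so sonication only has to loosen clusters formed during storage or dilution. Dispersion routines for dry powders are much harsher, often using an immersed probe before any protein is added. Here serum is present during sonication, so the question is whether this treatment could damage it enough to change how beads stick to silicone.

Two minutes at 30 W is at most 3.6 kilojoules, and in a cup horn much of that goes into the surrounding water. With rests between pulses, I expect modest warming and little protein damage. No tip touches the sample, so metal shedding is excluded and foaming is unlikely. Sonicating before adding serum would gain little, and would leave any clusters formed on mixing untreated.

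The salts in RPMI screen surface charge and could aggregate the beads, particularly the plain ones. At 1 mg/mL, 50 nm polystyrene presents about 0.11 square metres per millilitre. A protein coat needs a few tenths of a milligram for that area, and 5% serum supplies roughly two milligrams, so there should be enough to stabilise them. Serum will coat the tubing too, but that belongs to the conditions being measured.

Settling over an hour is negligible for particles this small and so close to the density of water. Silicone can absorb free hydrophobic dye, which would mimic bead loss, but this dye is held inside polystyrene that remains glassy at 37°C. The unpumped aliquots share the sonication, medium and elapsed time, which should cancel ordinary changes in brightness, and separate standard curves cover differences between bead types.

The concentration could saturate the tubing wall and make the fractional loss small. That limits the result to this dose and duration, but does not make it wrong.

I would change nothing about the preparation and would pump immediately as planned, using the same procedure when feeding the chip. I am fairly confident that it will give a fair measure of tubing loss for both beads, although their stability in this medium is an expectation I have reasoned out and have not measured.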